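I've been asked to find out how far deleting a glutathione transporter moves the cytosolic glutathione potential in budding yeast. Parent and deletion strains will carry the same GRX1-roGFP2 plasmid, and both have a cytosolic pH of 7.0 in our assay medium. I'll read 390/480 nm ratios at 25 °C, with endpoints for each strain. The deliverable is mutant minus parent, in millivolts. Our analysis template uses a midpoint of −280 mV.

Does that template value matter here? Purified GRX1-roGFP2 titrates roughly 10 mV more negative than free roGFP2, which is the protein that −280 mV describes. It remains uncertain whether that is true inside cells or is a quirk of the titration. If I had to state an absolute potential, or compare two different constructs, I would titrate my own sensor and report its midpoint.

But I have one construct in both strains, at one pH, and I only need a difference. Each strain's potential is E°′ + 12.85 ln[OxD/(1 − OxD)], where OxD is the degree of oxidation from its ratios and endpoints. When I subtract, E°′ drops out:

ΔE = 12.85 {ln[OxDmutant/(1 − OxDmutant)] − ln[OxDparent/(1 − OxDparent)]}

Switching to −290 mV would move both strains by the same amount and leave my answer untouched. A titration would add nothing to this job.

My effort belongs in getting good endpoints and checking that both strains sit within about 10–90% oxidation. I'll leave the template at −280 mV and report the difference.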